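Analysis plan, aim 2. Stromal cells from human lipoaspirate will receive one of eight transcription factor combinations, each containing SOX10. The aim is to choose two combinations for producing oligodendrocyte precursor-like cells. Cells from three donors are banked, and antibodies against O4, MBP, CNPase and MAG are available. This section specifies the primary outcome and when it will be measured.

We will rank combinations by the percentage of cells that are MAG-positive with small somata and branched processes, at four and six weeks. In rat adipose stromal cells, Sox10 alone induces O4 and proliferation without full conversion, and MBP and CNPase are detectable before treatment. MAG is initially absent and appears unusually early in conversion, with the first converted cells at three to four weeks. Because this evidence comes from one laboratory, we will establish human markers and timing afresh using vector-only and SOX10-only wells, rejecting any marker that either control expresses widely.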